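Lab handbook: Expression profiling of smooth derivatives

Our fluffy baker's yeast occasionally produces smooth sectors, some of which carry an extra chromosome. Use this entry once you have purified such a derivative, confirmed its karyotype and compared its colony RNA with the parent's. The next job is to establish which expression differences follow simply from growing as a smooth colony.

1. Make cis3Δ in the parent, because it can remove structure while barely disturbing expression.
2. Confirm smoothness and largely retained FLO11 expression, since this control is supported by only one background.
3. Profile it beside the parent, derivative and flo11Δ. Never rely on flo11Δ alone, because it alters many genes, including FLO11's own regulators, and mimics aneuploids that repress FLO11.
4. Count only changes of similar size in every smooth strain as candidate shape effects, because a response to smoothness should appear however smoothness arose.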